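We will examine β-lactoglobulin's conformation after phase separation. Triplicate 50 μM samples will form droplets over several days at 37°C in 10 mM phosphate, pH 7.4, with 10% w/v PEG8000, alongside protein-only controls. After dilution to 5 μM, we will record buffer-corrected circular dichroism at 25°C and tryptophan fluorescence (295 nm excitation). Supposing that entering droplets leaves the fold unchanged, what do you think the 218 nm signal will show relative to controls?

The negative circular dichroism band near 218 nm mainly reports β-lactoglobulin's β-sheet structure. At equal protein concentration and path length, an unchanged fold should give an unchanged band.

Because the controls lack PEG8000, one might ask whether the polymer itself could alter the fold and produce a difference that would be credited to phase separation. That would require substantial binding or a lasting structural change. PEG of this size acts mainly by excluded volume and generally leaves stable globular proteins folded, and this protein has a disulfide-stabilised barrel held far below its melting temperature. The tenfold dilution also leaves only 1% PEG, which exerts little crowding and should let reversible droplets disperse. PEG contributes negligible signal at 218 nm, and both sets of samples share the same incubation at 37°C. A PEG-induced difference is therefore unlikely.

The droplet-derived samples should show a negative band near 218 nm with the same position and depth as the controls, within triplicate scatter, accompanied by an essentially unchanged tryptophan emission maximum.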